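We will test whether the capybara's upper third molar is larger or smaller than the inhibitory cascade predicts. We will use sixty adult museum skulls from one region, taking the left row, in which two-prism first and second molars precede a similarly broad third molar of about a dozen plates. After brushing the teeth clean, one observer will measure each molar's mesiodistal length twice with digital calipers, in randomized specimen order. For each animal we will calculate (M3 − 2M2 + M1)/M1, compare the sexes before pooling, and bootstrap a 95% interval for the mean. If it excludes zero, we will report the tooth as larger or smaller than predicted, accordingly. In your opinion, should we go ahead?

The inhibitory cascade predicts that molar size changes linearly along the row, so the expected third molar is twice the second minus the first. The proposed index measures the departure from exactly that expectation, and dividing by the first molar removes overall size. That denominator is large relative to caliper error, so the ratio should be stable.

The main question is whether length can stand in for the occlusal area normally used. It could mislead if the third molar were long but much narrower than its neighbours. Here the teeth are similarly broad, so length and area should give the same direction. Two similar two-prism molars predict a third of about their own size, whereas a dozen plates should make it, as a rough estimate, three or more times as long. Small differences in width or outline could not reverse that gap. A positive result is therefore strongly expected, and the informative part will be its magnitude.

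Capybara cheek teeth grow continuously, so age might shift their proportions. Restricting the sample to adults limits this, and the remaining variation should be small beside the expected departure. Using one row per animal avoids counting correlated sides twice, and sex differences are examined before pooling. The cascade was formulated for lower molars, but asking whether an upper row follows its prediction is legitimate. A departure would not identify the developmental cause, such as prolonged addition of plates, but the proposed report makes no such claim.

The study should go ahead as planned. The risk that these measurements give the wrong direction is very low, and an interval excluding zero would support the stated conclusion for this population, almost certainly that the third molar is larger than predicted.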